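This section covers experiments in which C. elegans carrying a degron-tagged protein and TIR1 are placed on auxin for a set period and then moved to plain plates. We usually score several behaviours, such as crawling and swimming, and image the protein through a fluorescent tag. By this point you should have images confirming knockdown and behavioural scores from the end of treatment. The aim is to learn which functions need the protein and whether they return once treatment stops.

Do not assume that worms are at their worst when they leave auxin. Behaviour can trail protein loss by many hours, and protein can stay low for days. One function may therefore fail on plain plates while another improves.

1. **Map each behaviour's onset under continuous auxin.** Sample from about 1 to 24 hours, staggering starts so that ages match at testing. Everything else depends on this step. Use your intended life stage, because the order of failure can reverse between larvae and adults. The most strenuous behaviour need not fail first.

2. **Compare the pulse length with each onset.** A behaviour with a later onset will look nearly normal at removal even if it needs the protein.

3. **Measure protein recovery for every pulse length.** Longer exposures tend to leave poorer recovery, so test reversibility with the shortest pulse that produces your defect.

4. **Count the entire period of low protein, including washout.** If this exceeds a behaviour's onset delay, that behaviour may deteriorate after removal.

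5. **Score everything at removal and 24 and 48 hours later.** Include behaviours that looked normal, since dropping them hides late defects. Against age-matched controls, classify each as unaffected, recovering, persistently impaired or delayed in onset.

6. **Compare untreated tagged worms with and without TIR1.** This reveals leaky degradation. A behaviour reduced without auxin may be sensitive to prolonged partial depletion, even if it responds slowly to acute loss.

Do not report irreversible damage while protein recovery is incomplete, because the function may simply need more protein. Neuron-specific TIR1 can test where it is required.

The evidence for these time scales is narrow, so remeasure them for each target, dose and TIR1 variant. Late decline is less likely if protein returns quickly or the assay directly tracks its activity.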